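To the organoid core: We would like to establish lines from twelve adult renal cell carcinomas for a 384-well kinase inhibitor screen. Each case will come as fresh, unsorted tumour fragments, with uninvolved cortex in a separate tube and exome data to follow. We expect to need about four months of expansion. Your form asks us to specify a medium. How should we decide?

Thank you for the details. Unsorted starting material and lengthy expansion together make this a competition between cell types. Under those conditions, any additive that does more for the passengers than for the target steadily dilutes the target. In your fragments the passengers are normal renal epithelial cells, and a screen dominated by them could miss tumour-specific hits and rank compounds by kidney toxicity.

Please don't wait for the exomes, as driver mutations can point the wrong way. Even VHL-deficient tumours generally need added EGF. Conversely, adult renal carcinomas can spare A83-01 and R-spondin1, which both promote normal kidney organoids. The basis of this difference is unknown.

We suggest requesting our base medium with 50 ng/mL EGF and 10 µM SB202190, without A83-01, R-spondin1, noggin or FGF10, and with 10 µM Y-27632 through day seven. For the first several cases, also request a dropout panel on both tumour and cortex. We will remove one factor at a time from rich medium, score number and morphology at two weeks, and look for omissions that set back only the cortex. We will then test those in combination over several passages and check the lines against your exomes before screening.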